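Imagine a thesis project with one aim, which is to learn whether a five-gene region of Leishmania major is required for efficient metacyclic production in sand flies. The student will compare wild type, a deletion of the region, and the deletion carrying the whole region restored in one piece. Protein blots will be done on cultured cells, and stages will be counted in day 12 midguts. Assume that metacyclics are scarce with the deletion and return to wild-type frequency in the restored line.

**1. How is such an experiment usually read, and where can that reading go wrong?**

One normally confirms expression in culture and then judges the restored DNA by whether it rescues. The weakness appears when a single gene fails to rescue in flies and is declared insufficient. Its protein can be undetectable in the gut despite normal regulation in culture, so that verdict needs staining of gut-derived cells beside an intact-locus control.

**2. Does that weakness affect this thesis?**

It does not. The question concerns the region as a whole, and the restored region rescues in the fly itself. No step in the argument depends on explaining a failed add-back or on assuming that a particular protein was present. The planned stage counts answer the question without any added staining.

**3. What should the student conclude?**

Removing the region impairs development, and returning it repairs the defect, which ties the phenotype to the deleted DNA. The student should present the three sets of counts and state that the region is required for efficient metacyclic production in sand flies.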